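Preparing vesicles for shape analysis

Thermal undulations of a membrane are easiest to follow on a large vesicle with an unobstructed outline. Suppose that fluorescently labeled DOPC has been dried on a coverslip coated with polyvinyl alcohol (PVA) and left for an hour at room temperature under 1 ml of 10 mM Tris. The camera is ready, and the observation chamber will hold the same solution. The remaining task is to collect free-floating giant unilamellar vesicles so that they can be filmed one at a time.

Tap the growth chamber gently to release the vesicles. This customary harvest is appropriate for the preparation described.

The choice depends on the salt present during swelling. At around 150 mM NaCl, DOPC develops on PVA as crowded hemispheres that remain joined to the film, and tapping dislodges them in dense clusters. Such preparations call for a sparse lipid coating and mild pipetting just above the surface. Here, however, the medium is 10 mM Tris alone. The vesicles grow as separate, closed spheres, and a light tap frees them individually.

Treat the observation chamber with 3 mg/ml beta-casein for five minutes so that the membranes do not burst against the glass. Then move the suspension across using a pipette tip with its end cut off. Sonication has no place in this harvest, since it makes vesicles smaller and introduces tubules and debris.

Inspect the transferred sample in the normal way. Select single vesicles, roughly 10–100 µm in diameter and free of visible defects, and begin recording their outlines.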